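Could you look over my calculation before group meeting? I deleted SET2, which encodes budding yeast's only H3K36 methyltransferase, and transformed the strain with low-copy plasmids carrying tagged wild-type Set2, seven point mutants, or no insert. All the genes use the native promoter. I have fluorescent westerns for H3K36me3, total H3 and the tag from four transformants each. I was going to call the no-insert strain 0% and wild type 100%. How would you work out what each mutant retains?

Your scale is the one I would use, and I would proceed as follows.

1. Check with a dilution series that both histone signals are in the linear range.
2. Divide H3K36me3 by total H3 in each lane to obtain R.
3. Using controls from the same membrane, compute 100 × (R_mutant − R_no-insert)/(R_WT − R_no-insert).
4. Plot all four transformants, and mark any mutant with a weak tag signal, since it may simply be scarce.

A no-insert control can mislead when a related enzyme takes over in the knockout and recedes once the missing protein returns. Mammalian EZH1 appears able to do this after loss of EZH2. Subtracting the unrescued signal then removes too much, and a rescue with inactive enzyme makes the better zero.

Your yeast has no second enzyme that can methylate H3K36. Whatever signal remains in the no-insert lane is detection background, which the other lanes share. You can subtract it as planned and present the data you already have.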